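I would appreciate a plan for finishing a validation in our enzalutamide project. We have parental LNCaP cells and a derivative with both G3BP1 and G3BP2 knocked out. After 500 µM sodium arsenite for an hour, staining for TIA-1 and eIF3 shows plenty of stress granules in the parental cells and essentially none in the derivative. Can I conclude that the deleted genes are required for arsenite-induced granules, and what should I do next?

Images like yours arise because arsenite stalls translation and G3BP proteins condense the released RNA into granules. Strong arsenite can conceal a supporting factor such as the androgen receptor, whose knockdown merely slows assembly under antagonist plus mild stress. You have deleted the essential nucleators, however, and their absence remains visible at conventional doses. Your reading is therefore appropriate. Keep 500 µM for an hour, score independent replicates blind alongside untreated wells, and confirm that restoring G3BP1 brings the granules back.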